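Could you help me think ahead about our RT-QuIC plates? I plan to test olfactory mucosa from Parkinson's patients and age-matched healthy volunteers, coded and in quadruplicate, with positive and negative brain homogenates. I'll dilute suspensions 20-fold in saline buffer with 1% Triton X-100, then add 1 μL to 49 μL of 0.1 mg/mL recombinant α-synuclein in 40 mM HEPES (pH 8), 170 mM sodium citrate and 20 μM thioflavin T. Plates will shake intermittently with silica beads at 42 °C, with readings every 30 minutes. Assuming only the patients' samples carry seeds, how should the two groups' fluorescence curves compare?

Let's start with what seed amplification was built on: brain homogenate, rich in seeds, and cerebrospinal fluid, which is fairly clean. It relies on seeds reaching the well and on the surrounding material neither blocking growth nor starting it. Olfactory mucosa brings mucus, sometimes blood, and patchily distributed seeds. We dilute it 1,000-fold overall, however, which should remove most interference and leaves only 0.02% Triton, equally in both groups. Sparse sampling is the more likely limitation, and it would cost us some positive patients without reversing the comparison.

Next, could thioflavin T mislead us? Fibril forms do differ in brightness, but to erase the contrast, Parkinson's-seeded fibrils would have to be almost invisible, and they normally bind the dye well. The positive brain control checks this under our conditions. To invent a contrast, something in patients' mucosa would have to fluoresce strongly at that dilution. Such background would appear from the first reading, whereas amplification gives a delayed rise. Neither possibility is likely to matter much.

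So we expect most patients' samples to show a lag, a sigmoidal rise and a plateau, probably later and more variably than positive brain. Healthy samples should stay near baseline alongside negative brain. Some patients may be negative or positive in only some wells. Because citrate, beads and shaking can eventually nucleate the substrate alone, we fix the threshold and cutoff time before decoding, then compare positive wells and lag times, giving little weight to plateau height.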